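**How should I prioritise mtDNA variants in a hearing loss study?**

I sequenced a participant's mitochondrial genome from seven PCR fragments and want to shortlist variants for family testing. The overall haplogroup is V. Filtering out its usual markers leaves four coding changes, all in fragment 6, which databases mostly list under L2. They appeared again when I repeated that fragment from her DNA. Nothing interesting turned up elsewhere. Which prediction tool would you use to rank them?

**Best answer:** Before ranking anything, establish that the other six fragments are hers. Mitochondrial genomes do not recombine, so L2 markers filling one fragment of a V sequence suggest material from two people. Your repeat ties fragment 6 to her DNA but says nothing about the rest. She could be L2, with four ordinary lineage markers on your shortlist and a relevant variant hidden in regions you have never actually read from her.

Go back to her original extraction, as existing PCR products would carry any mistake forward. Amplify at least one of the V fragments, ideally all six, and read sites separating V from L2. Alongside, sequence fragment 6 end to end, overlaps included. Give each its own haplogroup call.

If the V fragments become L2, resequence the whole molecule. If V holds and fragment 6 now agrees, substitute that entire fragment. If both lineages survive, look into contamination or nuclear mitochondrial copies. Also inspect any near-identical V genome in the batch for a reverse exchange. Build your shortlist once markers and overlapping reads are consistent.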